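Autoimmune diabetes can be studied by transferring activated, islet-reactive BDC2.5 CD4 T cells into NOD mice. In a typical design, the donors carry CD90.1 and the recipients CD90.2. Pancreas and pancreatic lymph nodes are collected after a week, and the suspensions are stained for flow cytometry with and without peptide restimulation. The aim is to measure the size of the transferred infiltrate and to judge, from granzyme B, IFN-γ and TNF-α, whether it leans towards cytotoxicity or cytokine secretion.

A quick count through the CD4 gate could miss part of the infiltrate and wrongly favour cytokine secretion. In tumours, activated donors can produce a substantial CD4-negative population within a week, with greater granzyme content and killing ability but less joint IFN-γ and TNF-α production. Islets also supply antigen continuously. The evidence comes from melanoma, however, so the effect must be measured in the pancreas before it is assumed.

Begin with suspensions that have not been enriched for CD4. Among live singlets, accept every CD90.1-positive cell, using pancreas from mice without a transfer to define background. This population provides the total count and the denominator for function.

Next, use unstimulated samples to find the CD4-negative share, f, in each organ. Establish that these events are TCRβ-positive and free of CD8 and non-T-cell markers. Give results for the whole population and both subsets. Any overall frequency equals (1 − f) times the CD4-positive value plus f times the CD4-negative value. Should f prove negligible, conventional gating is adequate for that organ and time.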